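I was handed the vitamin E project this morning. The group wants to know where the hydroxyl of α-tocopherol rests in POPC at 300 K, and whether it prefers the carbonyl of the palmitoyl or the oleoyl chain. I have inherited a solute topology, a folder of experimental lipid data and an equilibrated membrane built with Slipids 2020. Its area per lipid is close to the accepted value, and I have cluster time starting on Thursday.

My answer depends on where those two carbonyls sit, and a good area cannot tell me that. The 2020 refit gives better glycerol order at the expense of the upper sn-1 chain, leaving the esters level. Any chain preference could reflect that distortion, so I should start from the original release.

Before Thursday I need tocopherol-free runs of both versions with matching settings. My main check is |z(sn-2)| − |z(sn-1)|, using mean ester positions measured from the midplane. I want it positive by more than its block-averaged error, meaning that sn-1 is deeper.

Next I will get S = ⟨3cos²θ − 1⟩/2 from each C–H bond's angle to the normal. I must keep the mean absolute errors against NMR separate for sn-1, sn-2 and headgroup plus glycerol, since pooling hides the damage. Hydrogens differing by over 0.02 on sn-1 C2 or C3 count against a version.

The original will leave glycerol contacts uncertain. I also don't know how much tocopherol itself responds to the version, so I will run it in both before claiming a preference.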